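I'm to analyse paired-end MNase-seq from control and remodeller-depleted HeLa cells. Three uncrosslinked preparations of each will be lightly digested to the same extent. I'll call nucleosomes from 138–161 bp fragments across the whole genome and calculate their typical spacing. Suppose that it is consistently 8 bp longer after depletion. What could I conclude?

Digestion can shift apparent spacing, but it will be matched here. I am also letting length define a particle, which misleads when something else of that size supplies much of the signal, as when antibody heavy-chain dimers pass for correctly paired fragments on a gel.

At bound CTCF or REST motifs, fragments probably protected by factor can similarly pass for nucleosomes. Results differ among labs, and a motif-centred analysis would need that checked. My estimate, however, draws on millions of nucleosomes genome-wide, and those sites supply too few fragments to move it.

The core window is reasonable for this job. I'll keep 138–161 bp, calculate spacing for each replicate, and report the difference with its uncertainty. A consistent increase would support wider average nucleosome spacing after depletion.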